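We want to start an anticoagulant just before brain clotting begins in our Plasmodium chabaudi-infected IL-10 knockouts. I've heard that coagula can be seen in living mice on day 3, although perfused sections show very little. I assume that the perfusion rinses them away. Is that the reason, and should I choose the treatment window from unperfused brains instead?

The effect is real, so plan around it: coagula are flowing on day 3 while perfused sections are inconclusive. Rinsing is only one possible explanation. Sections may just miss rare, passing events, in which case unperfused brains could mislead you too.

Give untreated infected mice and uninfected controls fluorescent fibrinogen, without heparin. On days 1, 2 and 3, anaesthetise them and record the superficial cortex by two-photon microscopy through thinned skull for 15–45 minutes. Schedule your first anticoagulant dose ahead of the earliest day showing more coagula than controls.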